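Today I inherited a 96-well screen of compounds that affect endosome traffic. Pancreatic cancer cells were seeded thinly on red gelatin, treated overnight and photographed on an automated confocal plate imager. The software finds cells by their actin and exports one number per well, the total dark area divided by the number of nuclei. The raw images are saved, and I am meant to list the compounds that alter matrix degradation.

A quick list from that export could miss compounds that mainly change protease release. Vesicle-borne enzyme can digest gelatin away from cells, and a large change there gets diluted by steadier digestion underneath.

I will split the spots using the actin masks, then calculate inside spots per degrading cell and outside spots per cell-free area, comparing wells of similar cell density. For compounds that shift the outside score, I will track live cells on identically coated plates. If speed is unchanged, altered travel is an unlikely cause, and I can test the medium for protease.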